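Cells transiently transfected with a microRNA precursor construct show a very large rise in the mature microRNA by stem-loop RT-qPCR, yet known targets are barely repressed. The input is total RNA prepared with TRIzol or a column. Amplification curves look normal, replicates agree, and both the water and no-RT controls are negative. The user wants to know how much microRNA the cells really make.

**Possible cause.** Residual construct DNA may be registering as microRNA, even in probe assays. This signal largely depends on reverse transcription and therefore escapes the no-RT control.

**Remedy.** Make up 5 µg RNA, 4 units RNase-free DNase I, 2 µL 10× buffer and 40 units RNase inhibitor to 20 µL. Allow one hour at 37°C, add EDTA to 5 mM, stop at 75°C for 10 minutes, and cool on ice. Recheck the concentration, dilute to 2 ng/µL, and reverse transcribe 5 µL in 15 µL.

**Confirmation.** Only a few assays have been characterized, so test yours against a matched aliquot incubated without DNase. Taking ΔCt as target minus reference, the overestimate is about 2^(ΔCt treated − ΔCt mock). Also carry RNA-free construct through both treatments; any signal it gives should disappear with digestion.

**Interpretation.** If the factor clearly exceeds one, replace the original values with digested ones. If it is near one and digestion worked, DNA contributes little, and the weak repression needs another explanation.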